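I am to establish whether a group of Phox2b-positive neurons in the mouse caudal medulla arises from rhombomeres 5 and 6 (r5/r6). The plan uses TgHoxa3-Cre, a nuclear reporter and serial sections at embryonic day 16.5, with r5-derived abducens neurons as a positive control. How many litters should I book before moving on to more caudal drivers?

A faulty reporter would show up in the abducens control, so that doesn't worry me. But moving on means assigning origin by elimination, and whatever a label fails to reach then lands in the alternative category. Cortical tracing has this trouble: small injections into descending pathways miss the earliest-born neurons, which get classed by default as projecting within the forebrain.

My blank neurons would likewise be declared foreign to r5/r6, however many litters I examined, and an r5 control says nothing about r6.

TgHoxa3-Cre in fact misses caudal r6, which MafB-Cre includes. So I'll divide the bookings among those two and Egr2-Cre (r3 and r5), using one reporter and mapping their domains at day 11.5. Labelling by all three means r5, by the first two only means rostral r6, and by MafB-Cre alone suggests caudal r6, barring late expression. I'll look elsewhere only if MafB-Cre is negative with its coverage verified.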